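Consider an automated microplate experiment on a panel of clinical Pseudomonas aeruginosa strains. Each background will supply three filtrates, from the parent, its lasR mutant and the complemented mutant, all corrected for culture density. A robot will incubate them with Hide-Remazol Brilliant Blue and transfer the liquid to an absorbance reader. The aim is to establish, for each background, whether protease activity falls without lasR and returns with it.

Measure the fall and recovery on elastin or casein, and admit hide only where it has been shown to detect the fall.

The argument starts with the signal. A filtrate contains several proteases, and absorbance records the dye that this mixture frees from one substrate. For background b and substrate s, define R(b, s) = (mutant − blank)/(parent − blank). A loss appears as R well below 1, provided that diluting the parent filtrate lowers the signal.

Nothing requires R to be equal across substrates or backgrounds. In some clinical backgrounds, hide shows no loss while elastin and casein activity drop to roughly a third or less. The cause is unknown. It follows that a low R(PA14, hide) cannot validate another strain, and that an undetected fall leaves complementation nothing visible to restore.

The failure is known under one protocol, in engineered mutants of early cystic fibrosis isolates, so check the robotic format by running each pair on milk agar too. Wherever hide has not reproduced the loss, score all three filtrates by milk clearing or an established Elastin-Congo Red assay.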